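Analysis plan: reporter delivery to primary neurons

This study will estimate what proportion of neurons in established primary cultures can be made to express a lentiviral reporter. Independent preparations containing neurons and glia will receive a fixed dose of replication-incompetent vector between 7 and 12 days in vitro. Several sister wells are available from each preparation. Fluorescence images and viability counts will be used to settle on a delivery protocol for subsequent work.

The conventional protocol uses vector alone, which can underestimate achievable coverage because the hyaluronan-rich matrix of maturing neurons appears to restrict access. We will therefore assign sister wells to 0, 10 or 30 U/mL bovine testicular hyaluronidase. Enzyme will be prepared that day in complete medium at triple strength and added as one-third of the final volume, immediately before the vector. Both will remain for a minimum of 48 hours. Higher doses are excluded because of the risk of toxicity.

The primary outcome will be the percentage of NeuN-positive cells expressing the reporter seven days later. Death will be scored by propidium iodide and Hoechst staining on days three and seven. Doses will be compared within preparations, with each preparation counting as one replicate, since existing evidence is too slight to assume the size of the gain.

We will adopt 30 U/mL if it gives the highest coverage while leaving survival, morphology and physiology comparable to enzyme-free wells. Otherwise, we will lower the dose or omit it. Later work requiring intact perineuronal nets will use no enzyme.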